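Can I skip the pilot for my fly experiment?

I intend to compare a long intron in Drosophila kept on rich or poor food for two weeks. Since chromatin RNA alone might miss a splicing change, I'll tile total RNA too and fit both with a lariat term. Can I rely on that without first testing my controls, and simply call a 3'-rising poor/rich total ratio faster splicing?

No, because that rise can mean either direction. First calibrate your rich-food total RNA against genomic DNA. If it decreases along the intron, lariat degradation (kd) outpaces elongation (v), and your rise means slower splicing, provided neither speed changes. If it is level or increases, allow for cancelling gradients in chromatin.

Once you know the shape, fit both ratios with S(x) = F[(L − x)/v + 1/ks + fx/kd], where x is position and L intron length. Fix the lariat fraction f at 1 for total RNA, estimate it for chromatin, and solve for changes in initiation (F) and splicing (ks).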